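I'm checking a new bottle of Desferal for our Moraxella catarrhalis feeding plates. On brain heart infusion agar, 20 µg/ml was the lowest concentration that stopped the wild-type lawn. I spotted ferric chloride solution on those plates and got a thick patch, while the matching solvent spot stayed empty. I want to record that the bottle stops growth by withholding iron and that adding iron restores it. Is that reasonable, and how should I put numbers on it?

Yes, that reading is sound, and you can stay at 20 µg/ml.

The lowest lawn-stopping dose causes trouble when growth on transferrin or lactoferrin is taken as proof that a particular receptor works. Iron may then enter by another route, so the dose has to be set with a receptor-null strain. You spotted an iron salt and are asking only whether iron restores growth. Uptake by any route answers that, so you need no mutants or further titration.

1. Dilute a log-phase culture to OD600 0.05 and spread 100 µl on each plate. Include a plate without Desferal to confirm that the inoculum is healthy.
2. Apply the same ferric chloride and solvent spots as before, and incubate as usual.
3. Suspend each patch, and an equal area from each solvent spot, in separate 1 ml portions of buffered saline.
4. Read OD600 for five or six replicates.

If the iron spots consistently exceed the solvent spots, record that this bottle produces iron-reversible growth inhibition at 20 µg/ml.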